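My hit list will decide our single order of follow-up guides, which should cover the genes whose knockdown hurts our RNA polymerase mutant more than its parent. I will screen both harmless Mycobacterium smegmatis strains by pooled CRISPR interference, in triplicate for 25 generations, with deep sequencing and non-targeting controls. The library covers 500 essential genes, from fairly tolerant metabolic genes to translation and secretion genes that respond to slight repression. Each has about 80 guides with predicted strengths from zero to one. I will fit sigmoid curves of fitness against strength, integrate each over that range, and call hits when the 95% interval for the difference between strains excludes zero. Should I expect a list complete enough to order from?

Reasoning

A polymerase mutant may grow more slowly than its parent, which could make depletion differ across the whole library. Running both for 25 generations and normalising to non-targeting controls should remove most of that effect. Chance hits are another cost, since 95% intervals across 500 genes could flag about a dozen in the direction of interest. Those would waste some follow-up guides without making the list less complete.

Errors in predicted guide strength should mostly be tolerable too. The same guides enter both strains, and 80 per gene in triplicate can define a curve well when its decline falls inside the sampled range. That is likely for the tolerant metabolic genes.

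The bottom of the scale is more troublesome. A predicted strength of zero marks the weakest guides, which can still bind and repress a little. For translation and secretion genes, that little may already be costly, and the screen compounds the cost. A 20% growth deficit over 25 generations loses five doublings, a 32-fold depletion. Slightly stronger guides would reach the plateau set by growth arrest or low counts in both strains. Much of the informative decline would then sit at or below nominal zero, outside the integration range.

For such a gene, the mutant could be considerably more sensitive while the fitted curves overlap almost everywhere. A fitness gap of 0.2 confined to the first twentieth of the range adds only 0.01 to the integral, whereas the same gap across half the range adds 0.1. With no healthy upper plateau to anchor the sigmoid, the interval may also widen. Deeper sequencing would not restore the missing part of the curve.

The list should not be treated as complete, because there is a fairly high risk that it will omit real hits among the most sensitive genes. Before ordering, genes already depleted by their weakest guides should have those guides compared directly between strains, and any showing consistently greater loss in the mutant should be added.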